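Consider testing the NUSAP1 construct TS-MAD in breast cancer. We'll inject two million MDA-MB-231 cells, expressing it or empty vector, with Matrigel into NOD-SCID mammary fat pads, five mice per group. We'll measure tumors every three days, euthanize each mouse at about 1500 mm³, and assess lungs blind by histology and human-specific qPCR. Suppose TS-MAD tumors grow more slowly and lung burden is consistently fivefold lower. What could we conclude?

The spontaneous metastasis assay relies on cells that grow in the fat pad, reach the lung before the primary becomes limiting, and can be distinguished from host tissue. MDA-MB-231 cells in NOD-SCID mice meet those requirements well.

The main question is whether slower growth alone explains the lower lung burden. It easily could if you collected every mouse on the same day, but you are matching primary size. The TS-MAD tumors will have had longer to shed cells, and their deposits longer to grow. If proliferation slowed equally at both sites, that extra time should roughly compensate, leaving similar or greater lung burden. A fivefold decrease requires an additional disadvantage in spreading or growing in the lung.

Human-specific qPCR also assumes comparable target content per cell. NUSAP1 is a spindle-associated protein, so a construct might alter ploidy, but it would be implausible for surviving cells to lose four fifths of their target DNA. Mitotic failure would more likely increase DNA per cell, and your histology provides an independent check.

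You could reasonably conclude that TS-MAD slows primary tumor growth and reduces spontaneous lung metastatic burden in this model, beyond what primary size explains. Report time to endpoint alongside the burden, since lower burden despite longer exposure strengthens the finding. The experiment does not identify whether invasion, survival in the circulation, seeding or lung outgrowth is affected, although comparing lesion number with lesion size would give you a first indication.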